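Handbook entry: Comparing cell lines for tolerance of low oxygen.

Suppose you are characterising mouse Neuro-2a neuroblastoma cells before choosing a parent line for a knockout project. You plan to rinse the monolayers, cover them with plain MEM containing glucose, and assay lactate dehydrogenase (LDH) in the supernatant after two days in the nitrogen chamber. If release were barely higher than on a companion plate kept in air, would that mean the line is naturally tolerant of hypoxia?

LDH escapes when cell membranes fail, so a low reading reflects how the cells fared in that particular medium. Plain MEM lacks serum, and in human SK-N-SH neuroblastoma cells supplied with glucose, serum withdrawal prevents most hypoxic injury, probably because resting cells use less ATP to make protein. Findings vary between laboratories, and in Neuro-2a this is a risk to test before calling the line tolerant.

1. Seed four groups at equal density: hypoxia and normoxia, each with 10% fetal calf serum and with none. This separates the effects of oxygen loss from those of serum loss.
2. Deoxygenate the media for the hypoxic groups and hold those plates under 95% N2/5% CO2. Keep glucose at the same normal level throughout, since the effect may not carry over to high or zero glucose.
3. Sample at 24, 48 and 72 hours. Even serum-fed SK-N-SH cells only show injury from 48 hours, so an early endpoint could miss it.
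4. Prepare a cell-free blank and a fully lysed maximum for every condition, because serum contains LDH and alters growth. Calculate percent release as 100 × (sample − blank)/(maximum − blank).
5. Subtract the matching normoxic percentage from each hypoxic one. The remainder is the injury attributable to hypoxia.
6. Include serum-fed wells with 5 µg/mL cycloheximide as a protection control. Ongoing protein synthesis promotes the injury in SK-N-SH, and these wells show whether blocking it protects your line too. If a knockout later protects, measure its protein synthesis before proposing a specific pathway.
7. If neither medium yields injury, examine chamber seals, exposure length and growth state, since any of these could make a line look tolerant.

If injury is greater with serum, drop the claim of natural tolerance and keep full serum for the project. If it is clear and at least as great without serum, use plain MEM.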